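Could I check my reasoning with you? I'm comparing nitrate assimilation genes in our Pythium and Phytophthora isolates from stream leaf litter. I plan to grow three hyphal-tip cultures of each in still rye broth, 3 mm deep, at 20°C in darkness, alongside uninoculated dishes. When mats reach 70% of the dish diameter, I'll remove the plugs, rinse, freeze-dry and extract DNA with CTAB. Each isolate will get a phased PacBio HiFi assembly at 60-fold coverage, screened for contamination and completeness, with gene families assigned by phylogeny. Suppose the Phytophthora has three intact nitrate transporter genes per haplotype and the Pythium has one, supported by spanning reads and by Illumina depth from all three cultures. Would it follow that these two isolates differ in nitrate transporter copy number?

I'll start with what the culturing could add to the DNA. Rye broth and agar plugs can carry plant DNA, and rye has nitrate transporters of its own, as do many bacteria from leaf litter. However, you remove the plugs, rinse the mats and screen the assemblies. A surviving foreign gene should also fall outside the oomycete group in your phylogeny and lack reads joining it to oomycete sequence, so contamination is unlikely to supply two extra copies.

Could the broth change the organisms themselves? Its organic nitrogen might repress nitrate assimilation, and still liquid can limit oxygen, but both chiefly affect expression, whereas you are counting genes. Hyphal tipping could capture an unusual set of nuclei, which matters because Phytophthora can gain or lose chromosomes in culture. Yet an extra chromosome would not change the count per haplotype, and agreement across three cultures argues against a duplication arising in one dish.

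Freeze-drying and grinding can shear DNA, while CTAB extraction can carry over wall glucans that hinder sequencing. Those problems would show up as short reads or poor yield, and I see no reason for them to remove particular transporter genes. The more serious risks are that the assembler mistakes alleles for extra Phytophthora genes or collapses similar Pythium copies into one. Phasing and spanning reads address the first, while collapse should produce roughly double or triple the expected Illumina depth. A divergent Pythium copy could be missing altogether, but that seems unlikely in a 60-fold HiFi assembly checked for completeness.

None of these risks holds up well against the evidence you describe, so I would go ahead as planned. Given those results, I would be confident that these two isolates differ in nitrate transporter copy number, with three intact genes per haplotype against one. Your wording is appropriately limited to the isolates and their gene counts, and I think the risk of it misleading anyone is small.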